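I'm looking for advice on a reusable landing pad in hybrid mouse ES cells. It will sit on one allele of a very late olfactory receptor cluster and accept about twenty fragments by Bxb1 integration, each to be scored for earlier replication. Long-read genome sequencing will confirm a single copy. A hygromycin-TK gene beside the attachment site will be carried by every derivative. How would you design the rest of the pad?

Extra integrations are the standard worry with pads, and your genome sequencing deals with those. More consequential is that the platform has an activity of its own, right where the readout is taken. If a test bed already pushes the response in the direction being sought, inactive samples can pass, and active ones have less room to show themselves.

In your pad, the resistance gene could advance the cluster before any fragment arrives, probably through transcriptional elongation. All twenty lines would inherit that error.

The marker's promoter is thus the main decision, and the familiar choice is the wrong default. On a short hygromycin-TK transcript, mouse PGK can advance a silent late domain, and CAG moves it further. Human PGK supports selection with no detectable shift. The direct comparison is limited to one locus, although human PGK is also quiet at nearly all other sites tested.

Use human PGK, and check the sequence, since maps often say only "PGK". Hold the transcript to about 2 kb, with a polyA signal and no long gene downstream, because long transcripts remove the advantage. Then compare the empty pad with parental cells by multi-fraction Repli-seq, as two fractions can miss a small shift in so late a region. Look for readthrough in allele-resolved nascent RNA too. Start loading fragments only once the empty pad shows no advance beyond the variation among biological replicates.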